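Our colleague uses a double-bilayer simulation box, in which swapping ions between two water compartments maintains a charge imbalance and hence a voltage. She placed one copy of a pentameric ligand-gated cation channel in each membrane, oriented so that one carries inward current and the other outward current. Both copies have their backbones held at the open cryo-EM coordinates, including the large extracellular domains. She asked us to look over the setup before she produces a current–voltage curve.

Holding the deposited backbone is the customary way to stop a pore from closing, but it also locks the extracellular domain in a shape that may be too compact. If the gaps between subunits are tight, cations reach the pore too slowly from outside. Inward current can fall severalfold while outward current looks right. Generating voltage by charge imbalance does nothing to widen those gaps.

The essential change is a long relaxation before she builds the double box. In a single bilayer, she should apply 5 kcal/mol/Å² to the backbone for 5 ns, taper it away over 20 ns, and allow 25 ns of free equilibration. About four 1 µs replicates follow, at zero voltage, with only weak agonist distance restraints of roughly 0.25 kcal/mol/Å².

She should wait for plateaus in each domain's RMSD, pore water, and the radii of the pore, top opening and side gaps. From the remainder she should take two or more hydrated frames with representative gaps, without knowing their currents. If every pore collapses, she can try relaxing with just the pore held, though that is unvalidated.

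Each frame then gets its own double box, with backbones restrained to that frame at 5 kcal/mol/Å². Her existing box becomes the control. She should tune the imbalance to give about 0, ±100 and ±250 mV, reading the actual voltage from the potential profile. Each condition needs at least three 150 ns runs, extended if events are sparse. Current is the net charge through each copy divided by time. The inward slope, outward slope and their ratio should each be compared with experiment.

This remedy has been tested only narrowly, and outward conductance may end up too high. Tracing ion routes and rerunning the membrane domain alone can help locate any remaining asymmetry.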